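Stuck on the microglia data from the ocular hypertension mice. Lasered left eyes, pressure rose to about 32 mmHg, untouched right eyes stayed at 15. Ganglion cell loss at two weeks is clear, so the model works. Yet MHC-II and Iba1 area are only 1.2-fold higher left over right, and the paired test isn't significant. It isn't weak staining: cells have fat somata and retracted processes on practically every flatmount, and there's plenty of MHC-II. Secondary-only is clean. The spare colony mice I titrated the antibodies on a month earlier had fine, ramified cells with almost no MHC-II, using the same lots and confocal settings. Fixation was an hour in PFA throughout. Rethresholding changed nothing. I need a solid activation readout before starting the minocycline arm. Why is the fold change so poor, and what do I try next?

Your right eyes are probably activated too. Unilateral laser ocular hypertension is known to activate microglia and raise MHC-II in the fellow retina despite normal pressure. Reactive cells on practically every flatmount, against ramified cells in your colony mice, fit that well, so the ratio hides the response.

First, run the titration images through the same analysis and compare absolute values for naive, right and left eyes. Both experimental eyes should sit well above naive.

Those mice were processed earlier, so confirm with age-matched naive, sham and lasered animals, about five or six each, housed and stained together. Give shams the same anaesthesia, drops and tonometry. Quiet naive and sham retinas would support a fellow-eye response. Activated shams would implicate the procedures, such as corneal drying, while activated naive mice would call for a colony health check.

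For the readout, measure soma area, arbor area and cell density blind, at matched eccentricities and within each layer. Iba1 area can barely change when somata swell as processes retract. Add the percentage of Iba1 cells expressing MHC-II, with CD68 as a fallback.

For minocycline, compare lasered eyes between separate drug and vehicle groups, with naive mice as baseline and the animal as the unit. Systemic treatment reaches both eyes, so a left/right ratio could conceal a real benefit.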